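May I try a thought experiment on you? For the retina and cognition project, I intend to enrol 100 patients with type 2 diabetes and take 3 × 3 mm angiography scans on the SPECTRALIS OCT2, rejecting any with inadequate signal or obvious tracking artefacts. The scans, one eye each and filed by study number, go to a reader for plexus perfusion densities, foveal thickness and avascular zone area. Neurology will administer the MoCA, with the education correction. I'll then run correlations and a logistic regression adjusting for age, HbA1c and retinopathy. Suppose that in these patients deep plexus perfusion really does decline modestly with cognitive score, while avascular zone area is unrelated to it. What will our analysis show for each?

I start with what the scan measures. Angiography detects signal changes between repeated scans as blood cells move, so perfusion density is the fraction of the image with detectable flow. The avascular zone is the central area without it.

Could the reader create an association? Thresholds, segmentation corrections and outlining all involve judgement. But the scans are filed by study number and the MoCA is administered in neurology, so I see no ready route for the reader's choices to follow cognition. A consistent offset would leave correlations unchanged, and inconsistency would weaken them slightly. Even a reliability of 0.8 would only reduce a correlation of 0.30 to about 0.27.

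Could something else mimic low perfusion? Cataract and poor fixation reduce detectable flow and may be commoner in impaired patients, while projections from superficial vessels can mask deep loss. Your quality exclusions and age adjustment address much of the first problem, and projection removal limits the second. If there were no true relationship, I would expect an adjusted estimate near zero, perhaps with a small residual from image quality. I doubt that either effect would overturn a real association.

Then there is size. With 100 patients, a correlation needs to reach about 0.2 for significance. Power is roughly 85% for a correlation of 0.3 and 50% for 0.2. Splitting the MoCA into impaired and unimpaired loses information, and adjusting for retinopathy removes some shared variation.

So I expect a modest positive correlation between deep plexus perfusion and MoCA, roughly 0.2–0.3, with lower perfusion in impaired patients. The adjusted odds ratio for impairment should be below one per unit increase in perfusion, although its interval may include one. Avascular zone area should give a correlation near zero, usually within ±0.2, and an odds ratio near one.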